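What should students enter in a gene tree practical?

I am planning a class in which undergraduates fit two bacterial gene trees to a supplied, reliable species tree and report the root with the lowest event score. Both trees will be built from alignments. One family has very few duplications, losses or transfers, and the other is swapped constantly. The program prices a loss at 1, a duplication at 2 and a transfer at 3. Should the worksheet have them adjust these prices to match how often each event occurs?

Have them enter 1/2/5 for both. Matching price to frequency sounds sensible, but in simulated prokaryotic families parsimonious reconciliation roots more accurately with transfer priced above the default, even when swapping is commonplace.

Teach the limit too: heavy transfer still sends the root toward a tip. For heavy transfer, or moderate transfer on trees inferred from sequences, students should use minimal ancestor deviation (MAD), which reads branch lengths to find the root closest to clocklike behavior. Base your answer key on 1/2/5 for the quiet family and on MAD for the swapped one.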